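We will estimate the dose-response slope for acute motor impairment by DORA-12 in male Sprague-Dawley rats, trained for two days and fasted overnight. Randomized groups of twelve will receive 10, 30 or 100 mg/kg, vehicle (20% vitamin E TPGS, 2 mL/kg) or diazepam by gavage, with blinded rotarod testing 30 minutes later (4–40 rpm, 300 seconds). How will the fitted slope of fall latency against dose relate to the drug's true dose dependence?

Let's start with what the rotarod is good at. It is classically used for sedatives and muscle relaxants such as diazepam, and relies on a drug reaching the brain by test time and causing a deficit that persists in a handled, alert animal. We can check DORA-12 against both requirements.

Could absorption be too slow, or saturate? Exposure to a lipophilic compound may well rise less than proportionally at 100 mg/kg. But we have fasted rats, a solubilising vehicle and a brain-penetrant drug designed to promote sleep promptly. To hide real impairment, absorption would have to keep even this high dose below effective levels at thirty minutes, which is unlikely. A plateau between doses would also be part of the true oral dose response at that time. We would need plasma levels only to make claims about concentration.

Does the deficit persist on arousal? Orexin blockade reduces wake drive without broadly enhancing inhibition in cerebellar and spinal circuits, so a drowsy rat placed on the rod can wake and walk well. That would matter if we were measuring sleepiness, but for motor impairment, preserved performance is a real result.

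So we should expect the fitted slope to reflect the true dose dependence over 10–100 mg/kg at thirty minutes, and both will probably be close to zero. DORA-12 latencies should stay near vehicle, while an adequate diazepam dose shortens them, confirming that we could detect impairment. We would report the slope's confidence interval as the limit on any effect.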